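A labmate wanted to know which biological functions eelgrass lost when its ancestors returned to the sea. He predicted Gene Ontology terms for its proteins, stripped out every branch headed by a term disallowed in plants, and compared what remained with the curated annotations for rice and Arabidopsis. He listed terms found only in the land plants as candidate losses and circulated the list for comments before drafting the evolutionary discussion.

Replace the branch filter with one shared vocabulary grown upward from experimental annotations across green plants. Curators have placed some plant genes in terms beneath supposedly non-plant parents. His filter erases those terms from eelgrass while the reference species keep them, so it can manufacture evolutionary losses.

He should combine the experimentally supported terms with plant-restricted ones and add their ancestors, keeping track of origins. Wherever a constraint objects, he should inspect the evidence, accept real plant processes, discard apparent computational calls labeled as manual, and rebuild the ancestry.

He should then run the same predictor on all three species. Any prediction outside the vocabulary should pass to its most specific admissible ancestor on every path, with the original retained. These substitutes are conjectures, and their accuracy needs checking against withheld experimental records.

Before comparing again, he should justify each dropped experimental annotation and find the source of lingering animal terms. Even then, a missing label only suggests a loss, which he must confirm by searching the eelgrass genome for the corresponding genes.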